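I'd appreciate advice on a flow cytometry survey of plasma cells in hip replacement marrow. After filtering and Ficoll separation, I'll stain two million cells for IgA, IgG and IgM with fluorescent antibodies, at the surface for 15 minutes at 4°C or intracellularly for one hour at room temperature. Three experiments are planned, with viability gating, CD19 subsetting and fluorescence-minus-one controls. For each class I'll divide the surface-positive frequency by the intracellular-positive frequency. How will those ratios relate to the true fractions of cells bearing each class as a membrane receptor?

Let's start with what each stain sees. Intracellular staining counts cells making a class, while surface staining counts cells with that class outside, however it got there.

If we imagine plasma cells with no membrane receptor, could adsorbed antibody make them positive? They carry FcγRIIb, but it holds monomeric IgG weakly, and Ficoll separation and washing should remove most of it. Substantial coating would also tend to give cells several classes at once, or push the summed surface frequencies above 100%. We can check for that, but I would expect a small background.

Could we instead miss real membrane IgG? Fifteen minutes in the cold is ordinarily enough for a titrated antibody, and cold limits internalisation. Membrane and secreted IgG share almost all their constant-region epitopes. Memory B cells in the same sample also give us a positive control, so if they stain clearly, a negative plasma cell population is credible.

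We should therefore get ratios that reasonably approximate the fractions bearing each receptor, provided both stains use equivalent plasma cell gates. Very dim cells will be undercounted, and rare IgM cells will give the noisiest estimate. We would expect high ratios for IgA and IgM and a low one for IgG, reflecting real downregulation of its membrane form.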